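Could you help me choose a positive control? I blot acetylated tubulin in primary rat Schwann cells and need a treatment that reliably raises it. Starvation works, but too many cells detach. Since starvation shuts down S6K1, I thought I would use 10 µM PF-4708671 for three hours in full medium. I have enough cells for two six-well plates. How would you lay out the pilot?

Keep a shorter starvation as your positive control, because this compound is more likely to weaken your band. Starved cells contain inactive S6K1 with little phosphate on Thr389. Drug-treated cells contain inactive S6K1 with extra phosphate there. The dephosphorylated form may be what promotes acetylation, which would explain why the inhibitor can act like removal of the protein.

That expectation comes from a single human cancer line, so use your plates to check it in Schwann cells. On the first, run DMSO, four drug concentrations for three hours, and brief starvation. On the second, run 10 µM for one, three and six hours, each beside its own DMSO well.

Probe for acetylated and total α-tubulin, phosphorylated and total S6, and phospho-Thr389 and total S6K1. Express acetylated over total tubulin relative to the matching DMSO well.

Both treatments should suppress phospho-S6, so that band cannot validate the substitution. Look instead for Thr389 rising and acetylation dropping with the drug, and the reverse with starvation. Repeat with independent preparations before settling on a control.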